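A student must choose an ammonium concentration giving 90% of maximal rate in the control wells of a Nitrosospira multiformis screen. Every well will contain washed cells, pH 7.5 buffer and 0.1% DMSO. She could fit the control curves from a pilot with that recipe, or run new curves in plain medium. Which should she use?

Taking constants from a vehicle control invites caution, since an active vehicle misleads whenever it represents untreated cells. Indeed, 0.1% DMSO can lower apparent Km and Vmax by a tenth to a third without slowing growth, apparently more in this species than in Nitrosomonas europaea. Findings are mixed, so anyone wanting uninhibited constants should check against solvent-free curves.

Her question, however, concerns wells containing that very solvent concentration. Whatever it does to the cells is already included in the pilot, and belongs there. She should fit the pilot curves to v = Vmax × S/(Km + S), where S is the ammonium concentration, and supply nine times the fitted Km.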